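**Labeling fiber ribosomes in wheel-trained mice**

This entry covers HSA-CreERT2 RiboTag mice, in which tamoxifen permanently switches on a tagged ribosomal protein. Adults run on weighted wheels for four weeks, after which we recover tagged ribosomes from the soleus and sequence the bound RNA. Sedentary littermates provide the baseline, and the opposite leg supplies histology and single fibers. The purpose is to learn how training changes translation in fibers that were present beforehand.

Weighted running recruits satellite cells, and this driver can be relied on to mark only fibers just while those cells remain quiescent. Their differentiating progeny express skeletal actin, so topping up tamoxifen during training may tag them as well, probably before they fuse. Their RNA would then pass for a training response of established fibers.

1. **Complete induction before wheel access.** Give five daily doses, the last fourteen days before running starts. This confines labeling to resting muscle and allows clearance, although the interval has not been optimized.
2. **Withhold tamoxifen through collection.** This is the most important step, because ribosomes tagged in the wrong cells cannot be separated afterward.
3. **Measure starting efficiency in sedentary muscle.** Untagged transcript in runners may come from added nuclei or other cells and does not imply failed induction.
4. **Check specificity on running days 3–7.** Sort myogenic cells, retaining the differentiating population, and assay recombination against vehicle controls. Prolong the washout if it depends on tamoxifen. The concern comes from limited, indirect evidence in surgical overload, and laboratories report differing outcomes, so it needs testing in runners.
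5. **Quantify dilution by fusion.** Calculate the unrecombined share of myonuclei as 1 − e × N0/N1, where e is starting efficiency, N0 is nuclei per sedentary fiber and N1 is nuclei per trained fiber. Use in situ hybridization to locate unrecombined transcript if a probe can distinguish it. With heavy dilution, an absent response is inconclusive, since RNA near new nuclei may be undersampled.
6. **Document the adaptation.** Use fiber cross-sectional area, because muscle mass can mislead. Stain a day 7 subset for embryonic myosin, which marks new fibers only briefly.
7. **Keep any continuously dosed mice as a separate group.** That schedule is appropriate for labeling every myonucleus regardless of origin, but record its RNA as coming from fibers and differentiating progenitors. A Pax7-CreERT2 RiboTag group helps identify the progenitor contribution.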